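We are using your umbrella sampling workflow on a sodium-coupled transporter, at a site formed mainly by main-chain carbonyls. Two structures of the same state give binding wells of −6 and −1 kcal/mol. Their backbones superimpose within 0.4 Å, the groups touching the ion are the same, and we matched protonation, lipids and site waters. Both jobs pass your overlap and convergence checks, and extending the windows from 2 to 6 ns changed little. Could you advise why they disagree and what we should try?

I would first suspect a different rotamer in a residue supplying one of the carbonyls. Even a side chain pointing away from the ion can shift its own backbone enough to change binding, though that needs testing at your site. Alternatively, a peptide plane can rotate while barely changing backbone RMSD, and losing one good sodium contact could cost several kcal/mol. Overlap and convergence checks can both pass while each run remains trapped in its starting state.

I would check these in order:

1. Compare χ1 of every carbonyl donor, along with φ/ψ angles, Na–O distances and C=O directions, in both starting models and window by window. If a peptide differs, inspect the experimental density, since carbonyls are often poorly determined at around 3 Å resolution.
2. Compare second-shell rotamers and hydrogen bonds, which can hold a carbonyl in place or change the local field.
3. Overlay the mean forces. If they diverge along the exit path, look for a gate side chain, and confirm that the coordinate, lateral restraints and bulk reference are identical.

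The quickest test is to impose the suspect torsions from one structure on the other and rerun, keeping that restraint in every window. If the well follows, compute the torsional profile with and without sodium, starting from both states, since occupancy can change which is favored. For a single number, sample that torsion as a second umbrella coordinate, at 10–15° spacing, and integrate it out to weight both states properly.

If nothing stands out, run three unbiased 100–200 ns replicas per structure, with and without sodium, or use local REST2. Alchemical decoupling in both structures would also separate a site difference from a pathway problem. Please avoid averaging the two wells, as their relative populations are unknown.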